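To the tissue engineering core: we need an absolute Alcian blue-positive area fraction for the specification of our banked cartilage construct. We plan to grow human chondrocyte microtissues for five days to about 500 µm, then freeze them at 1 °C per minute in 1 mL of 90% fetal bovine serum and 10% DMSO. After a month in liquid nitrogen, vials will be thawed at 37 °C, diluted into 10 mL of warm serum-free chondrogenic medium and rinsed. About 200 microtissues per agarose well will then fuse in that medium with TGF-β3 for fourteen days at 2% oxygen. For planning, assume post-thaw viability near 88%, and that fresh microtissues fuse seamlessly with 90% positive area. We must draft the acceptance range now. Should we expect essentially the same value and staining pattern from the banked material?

We can start with whether the cryoprotectant gets in. With a typical diffusivity of 5 × 10⁻¹⁰ m²/s, DMSO crosses a 250 µm radius in about two minutes. Even several times slower, it arrives during the cooling before ice forms. Dilution after thawing leaves about 0.9% DMSO and 8% serum, and rinsing takes both far lower, so neither should compete with fourteen days of TGF-β3. The fused construct will be roughly 3 mm across and could have a poorly fed centre, but that is already reflected in the fresh value.

Next we have the 12% of cells that die. If they are scattered, their neighbours can probably fill in, and since area fraction is a ratio, a slightly smaller construct could still score 90%. But viability does not tell us where the losses lie. In a sphere of this size, 12% of the volume is an outer shell about 10 µm thick, or roughly one cell layer. So 88% viability is compatible with losing the entire surface through which the microtissues fuse. That surface meets the extracellular ice and the sharpest osmotic changes, and an early viability count also misses delayed death and survivors that adhere or secrete poorly.

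How much would that matter? After fusion, those surfaces run throughout the construct. If each left a 10 µm unstained rim, 90% would become about 79%, and a 20 µm rim would give about 70%. Concentrating the same deaths centrally would instead leave pale cores about 250 µm across. Two weeks of growth and matrix deposition could repair either defect, and the frozen microtissues carry their existing matrix with them, so these are illustrations rather than predictions. Still, nothing we know shows that repair will be complete, and one poorly recovered cell layer is enough to change both the number and the pattern.

We should therefore not write the specification on the expectation of equivalence. I am fairly confident of largely Alcian blue-positive tissue, but unsure of the shortfall, with persistent pale seams a real risk. We should draft 70 to 95% as an explicitly provisional range, and fix the final limits only after staining banked constructs beside fresh ones from the same batches.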